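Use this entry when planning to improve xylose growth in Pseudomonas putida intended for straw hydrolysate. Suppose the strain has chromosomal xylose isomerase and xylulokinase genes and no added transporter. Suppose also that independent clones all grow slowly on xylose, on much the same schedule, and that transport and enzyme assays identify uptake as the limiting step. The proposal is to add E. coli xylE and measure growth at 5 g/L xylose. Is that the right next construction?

Rejecting XylE out of a general distrust of transporters would leave the known bottleneck in place. Suspicion is warranted when a strain with an added transporter starts late and unevenly. That happens on arabinose when araE is added to P. taiwanensis carrying araCBAD and a XylE-containing xylose pathway, where uptake is already sufficient, although labs differ in what they find and each should check its own host. Here the version without a transporter has already been tested, and it is short of uptake. Adding one is the right experiment.

1. Freeze the current clones. They provide the baseline against which any gain will be judged.

2. Introduce xylE and leave the catabolic genes unchanged, so that any difference can be assigned to transport. A few expression levels starting at the weak end seem a sensible opening choice, though they may need adjusting.

3. Verify the inserts and keep at least two independent clones per construct. Agreement between clones guards against crediting xylE for a stray mutation.

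4. Preculture the new clones and their parents on glucose, wash them, and inoculate them at equal density into medium with 5 g/L xylose. Use this working concentration because the value of a transporter depends on how much sugar is available.

5. Follow the cultures side by side until they finish growing, allowing up to a week. Record lag and exponential rate separately, since final density can be similar in fast and slow strains.

6. Repeat the uptake assay on the best clones. Faster uptake together with faster growth shows that the intended limit has been eased. If uptake rises but growth does not, examine the pathway enzymes next.

7. Retain the construct that gives the best reproducible growth with a prompt start, as both affect batch time.

For this strain, proceed with adding xylE.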